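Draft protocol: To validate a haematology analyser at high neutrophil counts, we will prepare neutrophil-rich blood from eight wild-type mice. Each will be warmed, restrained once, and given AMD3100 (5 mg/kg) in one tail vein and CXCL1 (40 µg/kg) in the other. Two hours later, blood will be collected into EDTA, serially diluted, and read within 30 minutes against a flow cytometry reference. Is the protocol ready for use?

Comments: Deterioration of stored blood often spoils analyser comparisons, but reading within half an hour removes that worry. The weaker point is the preparation, where two pharmacological stimuli land within moments of each other. Steps that merely supply material tend to escape scrutiny, yet knowing that an animal withstands each stimulus says little about whether it withstands both at the same time.

With a single restraint, your injections are effectively simultaneous, and using different veins doesn't separate them in the circulation. The mice might never reach the two-hour collection. AMD3100 and intravenous CXCL1 given together at these doses can cause rapid death, and being wild type is no protection. There is no established explanation, other laboratories have had mixed results, and the risk in unirradiated animals hasn't been quantified. The same doses have been tolerated when spaced apart, so please amend and verify the method as follows.

1. Give AMD3100 first and return the mouse to its cage. Give intravenous CXCL1 after 20 minutes, and call this time zero. Don't assume that a shorter gap or the reverse order will do.
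2. Try this on two or three mice before the rest. Set humane endpoints in advance, observe without a break after CXCL1, and halt to review dose, route and interval if distress appears.
3. Take small samples before dosing and at one, two and three hours to confirm the collection time.
4. Design the dilution series around a top count of 10 to 14 times baseline, no more than about twice what one agent provides.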